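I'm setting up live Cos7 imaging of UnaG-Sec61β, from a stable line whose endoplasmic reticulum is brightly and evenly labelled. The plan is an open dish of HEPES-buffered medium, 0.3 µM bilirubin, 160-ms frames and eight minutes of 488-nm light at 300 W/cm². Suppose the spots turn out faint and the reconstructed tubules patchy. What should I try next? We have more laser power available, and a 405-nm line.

Most people would blame poor expression, but your evenly bright line rules that out. What catches my eye is that the reaction ending each flash has an unlimited supply of oxidant. When light destroys an emitter by oxidation, an abundant oxidant means fewer photons before darkness. Blinking may require that reaction without requiring it to run so fast.

Your open dish supplies oxygen, which attacks the illuminated bilirubin in UnaG. Events will last roughly 30 ms, while each frame collects background for 160 ms, so many molecules will be missed and continuous tubules will look broken. More power would shorten the flashes further, and prolonged exposure at your present intensity already freezes unprotected cells. UnaG recovers by binding fresh bilirubin, so the 405-nm line is unnecessary.

Try scavenging the oxygen while keeping the bilirubin, even though the cells are alive. Blinking continues, with off-switching about fivefold slower. Make phenol-red-free, high-glucose DMEM with 2% glucose and 75 mM HEPES at pH 8, which counters the acid that the enzyme produces. At the last moment add glucose oxidase to 560 µg/mL, catalase to 400 µg/mL and bilirubin to 0.3 µM. This mixture also protects the cells, probably by reducing reactive oxygen species. Use a generous volume at unchanged power, and compare photon counts with and without the enzymes. With them, your frames should collect about 1,200 photons per event.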